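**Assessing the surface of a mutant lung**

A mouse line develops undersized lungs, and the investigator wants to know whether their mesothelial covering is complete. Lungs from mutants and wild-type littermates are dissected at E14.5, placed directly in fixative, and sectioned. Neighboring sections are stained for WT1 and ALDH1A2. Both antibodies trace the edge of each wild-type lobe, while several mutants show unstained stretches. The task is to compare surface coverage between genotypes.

First establish what happened to the tissue between dissection and fixation, because this determines whether the outline can be trusted. When E12.5 lungs spend about a week at an air-liquid interface, WT1, ALDH1A2 and KDR can lose their normal patterns even in controls, although ACTA2, TAGLN, EMCN and POSTN remain informative. A missing outline in such explants cannot be counted as a defect.

These lungs went directly into fixative, so no culture effect is possible, and the littermates show the expected pattern. Measure coverage in the ordinary way:

1. Code the slides and sample matching levels of the same lobes.
2. Trace the intact outer edge, leaving out folds and sectioning tears.
3. For each marker, divide the length bordered by positive cells by the total length traced, and multiply by 100.
4. Average the sections from each embryo, then compare genotypes using embryos as replicates.

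A reproducible reduction supports a mesothelial abnormality in the mutant. Examine the gaps at high magnification to see whether surface cells are missing or present but unstained.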